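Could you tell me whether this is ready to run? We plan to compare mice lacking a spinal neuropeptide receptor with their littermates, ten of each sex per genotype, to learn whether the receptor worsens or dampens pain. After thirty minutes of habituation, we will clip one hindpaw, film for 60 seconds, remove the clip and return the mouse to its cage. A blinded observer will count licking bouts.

Your design lets a single action speak for the whole response, although the animal has other things it can do with that minute. Actions that draw on the same time can displace each other, and a count of one then need not rise with intensity. It may climb, peak and fall as something more vigorous takes over.

For a mouse wearing a clip, the more vigorous action is shaking the paw, which probably gets in the way of licking it. I can't say whether your knockouts will reach that point, since evidence for the reversal is narrow. If they do, the more sensitive genotype could give fewer bouts, and you would conclude that the receptor promotes pain when it actually restrains it. Returning the mice straight to their cages also loses a useful distinction: sensitized animals can go on licking for minutes, while controls soon stop.

Make two changes before starting. First, give shaking time the same standing as licking, marking when each episode begins and ends. Second, film an unstimulated baseline and about five minutes after removal, and make licking in that last period your third main outcome. Pilot a few littermates to confirm that they settle within it. Call the knockouts less sensitive only if licking falls, no other pain behavior replaces it, and they move normally.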